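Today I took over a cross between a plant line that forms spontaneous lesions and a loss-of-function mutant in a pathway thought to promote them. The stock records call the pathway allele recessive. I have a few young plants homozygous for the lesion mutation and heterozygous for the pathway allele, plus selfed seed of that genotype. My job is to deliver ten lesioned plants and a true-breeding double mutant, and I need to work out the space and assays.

What does "recessive" refer to in those records? It was probably scored for another trait in another background. If cell death needs a signal to pass a threshold, losing one copy could be enough to stop it. The normally recessive sid2 suppresses Arabidopsis atips1 lesions as a heterozygote, although the evidence is narrow and the mechanism unproven. I cannot assume either behaviour for my cross.

My first and most useful step is to put the young heterozygotes under inducing conditions beside the single lesion mutant. If only the controls develop lesions, I will suspect dominant suppression.

Next I will score the selfed family, again with controls, keeping light, day length and age at induction equal. I will compare the counts with both 3:1 and 1:3 and genotype plants of both appearances. If the controls respond reliably, I should not dismiss surplus clean plants as escapes.

Then I can work out the lesioned fraction, p = a/4 + b/2 + c/4, using the lesion frequencies a, b and c for zero, one and two pathway mutant alleles. With complete suppression, p is 0.75 if it takes two copies and 0.25 if one suffices. Trusting the records could therefore inflate my expected yield threefold.

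For space, I need Np − 2√(Np(1−p)) to be at least ten, which gives roughly 97.5% confidence. That means about 20 plants at 0.75 or 70 at 0.25. If I must book before seeing the heterozygotes respond, I will reserve 70 places and divide by the germination rate for the seed count.

Finally, I will name a double mutant only after genotyping it. If suppression is dominant, two of every three clean plants will be heterozygotes whose offspring include lesioned plants. In that case my lesioned plants should all have two functional copies, which gives me a cross-check.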